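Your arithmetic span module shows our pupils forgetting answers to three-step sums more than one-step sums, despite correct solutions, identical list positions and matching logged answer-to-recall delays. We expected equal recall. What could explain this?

Children tend to recall answers to multi-step sums less well, even though a sum adds nothing to its own answer's delay. The reason is uncertain, but my best bet is interference. Intermediate results may compete with the final answer, so a pupil solving 3 + 4 + 2 - 1 may recall 7 or 9 instead of 8. Matching delays doesn't remove that competition.

Harder sums may also leave less attention for memorising the answer. If they are grouped in the same lists, they leave less free time for rehearsal too.

Check the wrong recalls first. Intermediate results appearing more often than equally close numbers suggest interference, which you can test by showing the final answer alone for pupils to repeat. Mostly omissions would point towards weak encoding, so try a one-second pause after every sum. If earlier answers also suffer, compare lists with the subsequent sums matched for difficulty.

If you also measure forgetting over time, estimate this cost separately. With a fixed mix of lengths, easier answers get longer delays, which can mask forgetting.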